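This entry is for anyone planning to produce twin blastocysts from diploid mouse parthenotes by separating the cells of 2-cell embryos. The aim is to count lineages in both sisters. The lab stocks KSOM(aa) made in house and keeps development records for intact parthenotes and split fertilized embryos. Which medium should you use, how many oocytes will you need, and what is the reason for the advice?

1. Start with a commercial single-step human IVF medium, such as CSC or GM501. These support split parthenotes, which form blastocysts erratically in home-made KSOM(aa).
2. Leave the recorded rates out of your estimate. Both recorded groups develop well in KSOM(aa), so they grossly overstate your yield.
3. Allocate pairs from one activation to the two media, keeping sisters in the same medium. Only split parthenotes can validate a medium for this use. Include intact parthenotes to reveal problems with oocytes, activation or incubation.
4. Tally pairs with two, one or no blastocysts. Early survival is uninformative, because both cells survive almost every split.
5. Divide the pairs required by your complete-pair fraction, then allow for activation, splitting and imaging losses, since analysis needs both sisters.

The failure is established for B6C3F1 oocytes activated with strontium and latrunculin B at atmospheric oxygen, and step 3 checks other conditions. Its cause is unknown. The formulation could be responsible, or a marginal preparation might harm only the most fragile embryos. You need not settle that to choose: switch unless KSOM(aa) performs equally well in step 3.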